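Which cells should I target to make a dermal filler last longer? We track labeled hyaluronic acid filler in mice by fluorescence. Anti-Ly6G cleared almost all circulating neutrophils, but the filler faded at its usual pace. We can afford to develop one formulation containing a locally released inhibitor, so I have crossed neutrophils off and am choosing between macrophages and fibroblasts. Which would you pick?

**Best answer:** Put neutrophils back on your list. Some reach the filler despite antibody treatment, and those few may make enough oxidant to destroy it on schedule.

Before choosing, compare filler loss in gp91phox-deficient mice, which lack the phagocyte oxidative burst, and controls matched for sex and background. Also implant irradiated, stem-cell-transplanted mice and count cells in the filler during recovery. If the deficiency preserves it, and breakdown in transplanted mice starts as neutrophils return, neutrophil oxidants are a sensible target. Macrophages remain possible contributors, since both tests affect them too.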